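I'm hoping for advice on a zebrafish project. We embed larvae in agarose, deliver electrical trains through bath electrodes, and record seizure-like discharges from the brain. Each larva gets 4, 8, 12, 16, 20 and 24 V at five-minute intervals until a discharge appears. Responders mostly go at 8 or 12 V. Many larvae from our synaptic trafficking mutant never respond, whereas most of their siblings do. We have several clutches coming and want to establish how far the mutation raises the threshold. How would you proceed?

First establish whether the resistance survives a change of starting voltage. In flies, weak trains can apparently suppress later seizures despite five-minute rests, and some genotypes are affected more than others. Recording your non-responders as "above 24 V" could therefore greatly inflate the mutant's threshold. The fly evidence is slim and may not carry over to fish, so test it directly.

1. Pilot a start comfortably above the usual responder voltage. For you, 16 V looks sensible. Try this in fresh larvae before lengthening any pulses.
2. Randomly divide each genotype, within clutches, between your full series and 16, 20 and 24 V alone. This is the essential comparison.
3. Use the same train settings and rests throughout, ending at the first seizure. Check an evoked response to single pulses so that failed preparations are not counted as resistant.
4. Take the fraction seizing by 24 V as the primary result. Run Fisher's exact test between genotypes within each schedule.
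5. List first-seizure voltages separately for responders on the full series, labeled as a selected subset. The short series cannot resolve thresholds under 16 V.
6. Calculate D as the mutant-minus-sibling difference in seizing fraction on the full series, minus that difference on the short series. Its approximate standard error is √Σ[p(1−p)/n], where p and n are the fraction seizing and the size of each of the four groups. With twenty larvae per group, expect a 95% interval of roughly ±40 percentage points, so modest effects will be missed.
7. Include a short-series group that sits embedded for an extra 15 minutes beforehand, to separate time in agarose from prior stimulation.

Mutants that resist both schedules probably are less susceptible. If they resist only the full series, and waiting does not reproduce that, the early trains are the likely cause. Fit a censored threshold model only if each genotype's fractions demonstrably agree between schedules.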